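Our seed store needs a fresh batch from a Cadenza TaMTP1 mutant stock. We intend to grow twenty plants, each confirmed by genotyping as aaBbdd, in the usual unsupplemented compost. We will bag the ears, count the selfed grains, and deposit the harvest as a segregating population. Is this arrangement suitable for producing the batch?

Grain counts in this material depend on whether any MTP1 function remains. When all six alleles are lost, Cadenza suffers zinc toxicity in its flowers and is sterile in compost, so those plants are grown in low-zinc sand and perlite. A single working allele is enough for fertility in compost, even with extra zinc.

The genotype aaBbdd includes one functional B allele, so all twenty parents fall on the fertile side of that line. Grow them in the usual compost, bag the ears and harvest as planned.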